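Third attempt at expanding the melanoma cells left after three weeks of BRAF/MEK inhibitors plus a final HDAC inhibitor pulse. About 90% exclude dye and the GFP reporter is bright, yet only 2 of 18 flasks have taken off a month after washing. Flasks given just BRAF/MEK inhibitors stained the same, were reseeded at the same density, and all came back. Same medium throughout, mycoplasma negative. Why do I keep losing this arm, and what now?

Most likely the HDAC inhibitor has left the cells alive but durably arrested, so losing this arm may be your result. Dye exclusion and GFP don't show that a cell can divide, and HDAC inhibitors can boost reporter expression. Delayed death is the next possibility, followed by a slow, reversible arrest. The two flasks that grew may represent rare escapers.

To separate these, image marked fields weekly and give a sample of both arms a 48 to 72 hour EdU pulse. Stable numbers of large, flat, EdU-negative cells suggest arrest, falling numbers with annexin V staining indicate death, and rising labeling suggests recovery. Keep feeding the stalled flasks for another month without splitting, and freeze the two growers separately now. Report the fraction of flasks regrown in each arm by a stated day.

Next time, seed both arms at 200, 1,000 and 5,000 cells per well in six-well plates and count colonies at three to four weeks. Include untreated and HDAC-inhibitor-only cells to see whether the effect is specific to persisters, and check attachment the next day.

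If you need a growing population, try a half and a quarter of the dose or a shorter pulse, let the cells recover in place, and use half conditioned medium. Judge each schedule by regrowth. At your current rate of roughly one in nine, binomial odds call for about 20 flasks for a 90% chance of at least one grower, or about 47 for three, and the true rate could be lower. Otherwise, scale up and harvest directly after treatment, which also represents the arm better than a few expanded clones.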